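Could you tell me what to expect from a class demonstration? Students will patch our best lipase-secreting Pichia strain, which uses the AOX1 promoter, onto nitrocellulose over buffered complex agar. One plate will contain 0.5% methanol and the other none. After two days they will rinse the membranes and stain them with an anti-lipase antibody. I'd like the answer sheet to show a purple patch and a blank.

You may get two purple patches. An albumin-secreting MutS strain stains as darkly without added methanol as with 1%, so check for that risk with your lipase strain. Before class, patch it beside an empty-vector strain on each membrane. Seal the methanol-free plate, incubate it away from methanol vapor, and stain both membranes together. Promise a negative result on that plate only if the lipase patch is no darker than the empty-vector patch. Either way, give every student the empty-vector strain as the negative control, and have them score against it.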